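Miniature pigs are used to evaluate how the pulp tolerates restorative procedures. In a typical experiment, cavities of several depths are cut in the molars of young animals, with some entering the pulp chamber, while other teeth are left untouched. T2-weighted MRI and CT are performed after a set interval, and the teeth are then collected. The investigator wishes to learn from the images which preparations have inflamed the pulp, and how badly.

Interpretation starts with the untouched teeth. Equating high signal with edema assumes that healthy pulp lacks bright regions, and in young rat molars this assumption fails. Their horns are ordinarily bright, whether the tooth is sound or moderately carious. Advancing inflammation enlarges the bright territory without detectably raising its peak, while severe inflammation at an exposure appears dark. These observations rest on limited evidence and must be tested afresh in pigs and in cut cavities.

First, chart the normal signal distribution for each tooth type and age. Next, establish cavity depth from CT. Then inspect successive slices for brightness beyond the normal boundary and for focal signal loss beside an exposure. A horn resembling those of controls neither demonstrates nor rules out mild pulpitis.

Avoid using another part of the same pulp as a reference, since it may be naturally darker or itself inflamed. Where a number is required, divide the local pulp maximum by the same-slice deep masseter maximum, after confirming muscle stability with T2 maps.

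Accept the scheme only if additional untouched teeth read as negative and matched histology supports it.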